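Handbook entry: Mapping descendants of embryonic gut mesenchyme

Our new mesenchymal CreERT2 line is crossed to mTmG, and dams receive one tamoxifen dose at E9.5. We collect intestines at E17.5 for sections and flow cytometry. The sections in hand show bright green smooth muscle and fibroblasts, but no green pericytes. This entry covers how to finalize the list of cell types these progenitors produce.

1. Leave pericytes undecided. Rosa26 reporters can differ over tenfold in recombination after one pulse, so bright muscle can accompany missed fates.
2. Cross driver heterozygotes to R26R-EYFP/mTmG mice, so both reporters share each litter's tamoxifen exposure.
3. Compare recombined fractions of live cells by flow within several litters, because ratios vary and dimmer EYFP may label more. Rankings need testing for each driver.
4. Search anti-GFP-stained sections from the more efficient reporter for pericytes. If none are labeled, write "not detected," because every reporter can miss descendants.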